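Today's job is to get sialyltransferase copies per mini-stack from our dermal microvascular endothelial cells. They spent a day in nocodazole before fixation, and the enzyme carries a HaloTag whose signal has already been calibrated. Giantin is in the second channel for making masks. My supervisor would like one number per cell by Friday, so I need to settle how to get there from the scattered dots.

I can't equate a dot with a mini-stack. Perhaps half will be two stacks stuck together, so dividing by dots would overshoot about 1.5-fold. Length gives me a way to count them, at roughly 0.6 μm per stack. I'll deconvolve, measure each giantin mask's length L, set n = max(1, round(L/0.6 μm)), and hand over Σ copies / Σ n for each cell. Since this pairing isn't seen consistently across labs, I'll test whether our longer dots are doubly bright and examine several by super-resolution.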